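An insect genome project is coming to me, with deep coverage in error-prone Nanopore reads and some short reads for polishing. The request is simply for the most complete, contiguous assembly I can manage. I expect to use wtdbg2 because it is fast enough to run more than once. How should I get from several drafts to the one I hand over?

Ranking them won't be enough. Runs seeded with ordinary and homopolymer-compressed k-mers can hold different genes and joins, so even the loser may have something I need. This is known from one aphid, and finding out whether it applies here costs me a second assembly.

I'll use `-x ont -L 15000` with `-p 0 -k 17`, then with `-p 19 -k 0`, reducing `-L` if too few reads reach 15 kb. Flye deserves a run as a rival.

The essential step is to compare contents. Which BUSCO identifiers appear only in the weaker run? Does alignment confirm that the better run lacks them? Does the weaker run continue through its breaks?

If they're complementary, I'll give quickmerge the more complete draft as query, starting with `-l` near the other's N50 and `-ml 10000`. I'll polish the result exactly as I polish the best unmerged draft, check duplication by BUSCO and short-read k-mers, and inspect long reads across new joins.

I'll hand over the merge if it passes those checks and remains better. Failing that, I'll deliver the best unmerged draft.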